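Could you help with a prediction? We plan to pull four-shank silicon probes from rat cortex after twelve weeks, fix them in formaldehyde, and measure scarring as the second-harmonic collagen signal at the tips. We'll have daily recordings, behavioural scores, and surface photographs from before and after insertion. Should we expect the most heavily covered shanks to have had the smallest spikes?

Your prediction assumes that collagen still means only scar once the probe has travelled out through other tissue. A change of sample can give a trusted signal a second source. One antibody against doubly phosphorylated myosin light chain, for instance, also detects a singly phosphorylated mutant on blots, probably because it mainly needs a phosphate that is rarely found alone.

Your second source would be normal pia. It can be pulled over the tips of human arrays at removal, though for rat probes that is only a suspicion. If it happens, heavily covered shanks could have excellent recordings, and you would overcount scar and perhaps judge it harmless.

So image before cleaning, and keep the vessels. Trace them facing the tips, mirror the tracing, and position it on the pre-insertion photograph. Matching paths indicate original pia. Large spikes from those shanks through the final sessions would favour displacement on withdrawal over failure to penetrate, whereas weak ones wouldn't decide it. Leave pia out of your correlation. If the fragments show no vessels, report collagen-rich adherent tissue whose origin and position in life are undetermined.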